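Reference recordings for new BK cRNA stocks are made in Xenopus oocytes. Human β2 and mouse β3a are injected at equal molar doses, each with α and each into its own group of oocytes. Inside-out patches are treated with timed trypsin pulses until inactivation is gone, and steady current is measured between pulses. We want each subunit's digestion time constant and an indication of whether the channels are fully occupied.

When these subunits share an oocyte, β2 dominates, which calls for excess β3a and a fitted ratio correction. Here each oocyte receives only one, so the standard analysis applies.

1. Keep the equal doses, because the subunits cannot compete.
2. Divide steady current by its fully digested value to obtain f, because patches differ in channel number.
3. Fit each group with f = [1 − exp(−t/τ)]^n, because every inactivation domain must be removed before a channel stops inactivating.
4. Report τ and n directly, since τ measures digestion time and n near four supports full occupancy.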